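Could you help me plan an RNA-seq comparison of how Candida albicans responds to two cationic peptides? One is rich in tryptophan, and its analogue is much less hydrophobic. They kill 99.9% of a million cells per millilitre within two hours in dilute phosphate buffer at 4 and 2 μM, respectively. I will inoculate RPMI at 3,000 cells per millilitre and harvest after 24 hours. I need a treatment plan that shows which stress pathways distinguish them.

First find doses that inhibit growth equally, or your comparison may contrast dying cells with barely stressed ones. Multiplying both values by ten for salt could cause exactly that. Your dilute inoculum and long exposure can cancel a tolerant peptide's salt penalty, while a sensitive analogue may need around thirty times its buffer concentration.

1. Test killing in phosphate-buffered saline. The tryptophan-rich peptide is likelier to stay active.
2. Run twofold dilutions from 0.4 to 100 μM under your exact culture conditions. Use XTT reduction to find each IC90, the concentration lowering metabolism by 90%.
3. Start at one quarter to one half of each IC90, adjusting for similar inhibition and enough RNA.
4. If you cannot pilot, try 1 to 2 μM of the tryptophan-rich peptide, below its buffer killing concentration, and 16 to 30 μM of the other.
5. Keep a parallel dilution plate. Extract only if cells grew substantially, lagged behind controls and mostly retained intact membranes.

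These fractions rest on thin evidence and are unvalidated for transcriptomics, so let that final check decide what you sequence.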